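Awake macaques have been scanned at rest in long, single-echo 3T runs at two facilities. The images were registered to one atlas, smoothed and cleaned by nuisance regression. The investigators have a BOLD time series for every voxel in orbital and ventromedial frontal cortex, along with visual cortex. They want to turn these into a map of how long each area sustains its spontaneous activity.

Treat a voxel's fluctuations as the sum of independent neural signal, thermal noise and slow artifact, with variances N, W and S. Thermal noise is uncorrelated over time, so at nonzero lags the autocorrelation is

A(t) = [N·n(t) + S·s(t)]/(N + W + S),

where n and s are the neural and artifact autocorrelations. With M as the mean before denoising, the temporal signal-to-noise ratio is

tSNR = M/√(N + W + S).

Raising W lowers both quantities, which is why noisy voxels are expected to look fast. Smoothing, however, removes much of W. Near air cavities, breathing, movement and drift may raise S. That lowers tSNR while pulling A toward the slow curve s, so poor voxels can look slow with no neural difference at all.

This mechanism is untested, human findings are mixed, and macaque anatomy differs. The procedure must therefore check the prediction as well as act on it.

1. Compute voxel tSNR, and autocorrelations to about 100 seconds or until flat.
2. Fit a·exp(−bt) + c. Setting this equal to 0.1 gives T = ln[a/(0.1 − c)]/b. Flag c ≥ 0.1, where no crossing exists, and try other thresholds.
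3. Plot T against tSNR. Slow artifact predicts a falling trend, whereas thermal noise predicts a rising one.
4. Since the noise mixture depends on acquisition, fit T = α + β·tSNR separately for each facility and keep the residuals.
5. Correlate the residual maps. This is the key test of structure beyond tSNR, though any part of S fixed by anatomy can replicate too.
6. Compare frontal and visual medians, including among voxels matched on tSNR. Because T depends on the mixture, trust rank above seconds.
7. Repeat with different smoothing, which alters W, and filtering, which cuts S but also slow neural signal.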